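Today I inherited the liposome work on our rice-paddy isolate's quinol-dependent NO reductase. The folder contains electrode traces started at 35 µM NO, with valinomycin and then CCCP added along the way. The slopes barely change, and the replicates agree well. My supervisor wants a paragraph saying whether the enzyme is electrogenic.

I cannot interpret these yet. Valinomycin might be inhibiting the enzyme and hiding the acceleration, and it was still there when CCCP went in. To find out whether ours is susceptible, I will test each ionophore and the pair against solvent in detergent, where no gradient exists. If 10 µM CCCP leaves activity intact, I will use it alone on fresh liposomes. High NO can also selectively depress uncoupled turnover, so I will run separate traces to exhaustion and divide uncoupled by coupled slope at the same low concentration, perhaps 7 µM.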